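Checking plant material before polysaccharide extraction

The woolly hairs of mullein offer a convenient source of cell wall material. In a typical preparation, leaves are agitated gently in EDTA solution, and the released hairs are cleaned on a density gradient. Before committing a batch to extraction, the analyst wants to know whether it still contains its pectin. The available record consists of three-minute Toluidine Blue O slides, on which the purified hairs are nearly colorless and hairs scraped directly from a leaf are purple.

Keep the batch and stain it for longer. Although EDTA can extract pectin, scraped hairs are a misleading reference, since scraping probably opens routes for dye through the wall. In Arabidopsis, five minutes suffices for vortexed trichomes, while gently stirred ones are mostly pale then and pinkish purple after an hour. Gradient cleaning does not abolish this lag. Whether mullein behaves likewise must be checked directly.

1. Suspend both kinds of hair in phosphate-buffered saline, and dispense 20 µL portions through a cut tip.
2. Add an equal volume of 0.02% (w/v) aqueous Toluidine Blue O and protect from light.
3. Examine portions at 5, 30, 60 and 120 minutes. Judge the batch only when neither preparation is still gaining purple hairs.
4. Test a separate portion with Ruthenium Red.

Color that arrives late shows that acidic polysaccharides were there all along. Loss becomes a reasonable suspicion when prolonged staining and Ruthenium Red are both weak. Chemical analysis is needed to confirm it, or to detect a partial loss that staining would miss.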